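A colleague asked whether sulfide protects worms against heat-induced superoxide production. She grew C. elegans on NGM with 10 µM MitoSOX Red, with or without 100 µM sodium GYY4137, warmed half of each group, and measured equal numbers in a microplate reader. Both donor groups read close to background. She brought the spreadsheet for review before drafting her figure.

Most people would first add an oxidant-only control, but it could glow brightly while the fault went undetected. GYY4137 can quench MitoSOX on shared agar, imitating protection. Because this is only sparsely documented, she should test worm-free plates, plus buffer mixtures supplied with superoxide by xanthine and xanthine oxidase. After subtracting matching dye-free blanks, she should divide donor-plus-dye fluorescence by vehicle-plus-dye fluorescence. Anything reproducibly under one signals interference. Her figure should wait for a pilot in which worms are treated first, washed three times in M9, and stained on plates without donor.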